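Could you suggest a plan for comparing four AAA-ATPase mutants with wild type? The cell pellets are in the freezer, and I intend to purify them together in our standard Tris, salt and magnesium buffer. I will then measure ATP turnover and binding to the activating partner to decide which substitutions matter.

Halve every pellet before lysis, including wild type. Purify one half without added nucleotide and the other with 1 mM ADP throughout, changing nothing else. Variants can respond differently to nucleotide absence, so a single shared buffer can make a functional mutant look inactive or conceal a defect. Briefly adding ATP afterwards is no dependable remedy.

Equalise final ADP in the assays, compare each mutant with its matching wild type, and report both conditions. Trust shared defects most. Evidence for this effect is limited to one enzyme, so pilot both purifications on yours.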